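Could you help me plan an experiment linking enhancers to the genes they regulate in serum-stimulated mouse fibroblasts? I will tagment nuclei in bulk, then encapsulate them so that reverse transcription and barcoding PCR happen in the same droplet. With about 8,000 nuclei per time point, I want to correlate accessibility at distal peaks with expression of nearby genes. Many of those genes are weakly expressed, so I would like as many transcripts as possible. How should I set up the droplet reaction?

Reverse-transcribe for 90 minutes at 42°C with 4 mM MgCl₂, 1 µM unamplifiable decoy DNA and 0.5 µM 3′-blocked oligonucleotide complementary to the Tn5 adapter. These are final droplet concentrations, and everything goes in before encapsulation.

Your correlations need both readouts. Raising magnesium from 2 to 4 mM, or incubating longer, gains transcripts but lowers the fraction of ATAC reads in peaks (FRiP), weakening your enhancer signal. In mouse fibroblasts, the additives bring FRiP nearly back at no cost to RNA, though that is established on just one platform. Include both, and track FRiP alongside UMIs per nucleus.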